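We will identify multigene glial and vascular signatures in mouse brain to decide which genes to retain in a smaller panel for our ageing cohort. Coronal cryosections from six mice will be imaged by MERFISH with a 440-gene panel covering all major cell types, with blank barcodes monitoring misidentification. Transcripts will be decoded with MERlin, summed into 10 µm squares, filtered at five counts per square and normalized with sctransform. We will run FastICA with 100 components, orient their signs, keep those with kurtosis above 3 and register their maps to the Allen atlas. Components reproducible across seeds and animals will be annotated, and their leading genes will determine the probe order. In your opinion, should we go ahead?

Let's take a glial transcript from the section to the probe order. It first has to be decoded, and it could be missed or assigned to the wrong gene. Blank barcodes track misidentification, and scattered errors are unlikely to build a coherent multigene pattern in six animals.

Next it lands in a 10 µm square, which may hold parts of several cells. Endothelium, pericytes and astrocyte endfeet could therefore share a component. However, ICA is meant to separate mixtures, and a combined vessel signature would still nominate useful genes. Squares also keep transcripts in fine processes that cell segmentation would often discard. But will our transcript share its square with other markers of the same cell type? A fragment of a glial cell may supply only a handful of counts, leaving nearly all 440 genes at zero. With so little covariation and 100 components to fill, ICA risks treating individual genes as sources.

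Those components would have heavy tails and pass the kurtosis filter. They could also reproduce in every mouse, because the same genes are sparse each time. We might then order probes from lists containing one real marker followed by noise. Since mixing is tolerable, we gain little from such small squares, whereas pooling more transcripts should strengthen the relationships we want.

I would widen the squares to about 40 µm before selecting genes. We should confirm that choice with a sweep from 10 to 90 µm, counting strongly loading genes per component, and stay well above the width where single-gene components become common while keeping glial and vascular signatures distinct.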